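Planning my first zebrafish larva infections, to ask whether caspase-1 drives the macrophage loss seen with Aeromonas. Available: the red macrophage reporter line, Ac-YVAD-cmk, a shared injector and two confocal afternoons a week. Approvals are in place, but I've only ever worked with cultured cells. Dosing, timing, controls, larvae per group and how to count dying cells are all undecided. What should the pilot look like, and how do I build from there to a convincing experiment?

Use the pilot to find a dose that gives reproducible macrophage loss while the larvae still look healthy, then add the inhibitor. Spend two or three sessions practising phenol red injections with an experienced colleague first.

I'd inject 1 nL into the hindbrain ventricle at two days post fertilisation, since it is enclosed and easy to image. Use the caudal vein if the loss you're following is systemic. Try PBS and roughly 100, 500 and 2,500 CFU, with 15 to 20 larvae each at 28 °C, and plate injection drops to check delivery. Count macrophages at about 2, 6 and 24 hours and follow survival to 48. A fluorescence stereoscope will do for rough counts, saving confocal time.

Next, test YVAD tolerance in uninfected larvae at 25, 50 and 100 µM in the bath, with matched DMSO at 0.5% or less. Start the highest tolerated dose an hour or two before injection and keep it present. Compare mock and infected larvae, each with vehicle or drug, and plate individual homogenates, because lower bacterial burden could mimic protection.

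On confocal days, mount larvae in 1% low melting point agarose with tricaine and take stacks every three to five minutes across the period of loss. Score rounding followed by rupture or fragmentation, as a fraction of cells tracked, since falling counts can also reflect migration. Coinjected SYTOX Green helps confirm lysis against your red reporter.

For the main experiment, budget about 15 larvae per group for counts in each of three independent clutches, adjusting for the pilot's variability, and film a subset. Randomise after injection, score blind and analyse per larva with clutch as a block.

YVAD alone won't establish specificity, so confirm with crispants or mutants for caspa, the usual caspase-1 counterpart, and asc. If YVAD does nothing, check caspase activity in lysates before dropping the idea, as bath uptake may be poor.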